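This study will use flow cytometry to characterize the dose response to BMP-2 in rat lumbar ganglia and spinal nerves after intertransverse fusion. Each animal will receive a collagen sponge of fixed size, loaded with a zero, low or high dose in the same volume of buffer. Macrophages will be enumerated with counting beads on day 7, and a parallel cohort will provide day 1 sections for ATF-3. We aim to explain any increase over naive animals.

The analysis will include an additional group given identical surgery without an implant. The zero dose cannot represent surgery, because a sponge holding only buffer can recruit macrophages to neighboring neural tissue, probably without touching it. A flat dose response could therefore conceal a substantial implant effect.

For ganglion and nerve separately, we will estimate three differences in absolute macrophage number:

1. The operation's contribution will be the implant-free group minus naive animals.
2. The implant's contribution will be the zero dose minus the implant-free group.
3. The protein's contribution will be each active dose minus the zero dose.

We will repeat these calculations for ATF-3. Its elevation will not be accepted as proof of a surgical origin for the macrophages, since equal neuronal injury can accompany unequal recruitment. Similar ATF-3 with higher counts at zero dose than without an implant will implicate the sponge and buffer jointly.

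Prior support is slight and comes from tissue sections, so we will confirm any difference by counting ED1-positive cells per area.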